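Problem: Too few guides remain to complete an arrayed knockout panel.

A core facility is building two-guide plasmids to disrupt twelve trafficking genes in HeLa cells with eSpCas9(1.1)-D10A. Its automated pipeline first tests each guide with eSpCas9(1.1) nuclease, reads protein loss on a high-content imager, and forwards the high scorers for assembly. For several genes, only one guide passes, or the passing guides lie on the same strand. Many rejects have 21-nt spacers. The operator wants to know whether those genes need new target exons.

Likely cause: The pipeline filters on the wrong activity. Nuclease cutting requires both HNH and RuvC, whereas D10A uses only HNH. This, or help from a strong partner, may explain why poor nuclease guides can make good pairs, even with extended or truncated spacers.

Remedy: Restore the rejects and make pairs the unit of screening.

1. Array all opposite-strand, PAM-out pairs within about 100 bp, giving each guide several partners where possible.
2. Transfect them with eSpCas9(1.1)-D10A in three independent replicates. Include non-targeting and single-guide wells at equal total DNA.
3. Image the transfection marker around day 3 and protein loss around day 10. Calculate (protein-negative fraction − non-targeting background) / transfected fraction.
4. Remove a guide only when all its pairs are clearly outperformed, never for nuclease score or length alone.
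5. Repeat the leaders and sequence across both nicks.

If the problem persists: Try ordinary or Sniper D10A before changing exons. Rescue is documented at only a few targets, so check the revised workflow on one troublesome gene first.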